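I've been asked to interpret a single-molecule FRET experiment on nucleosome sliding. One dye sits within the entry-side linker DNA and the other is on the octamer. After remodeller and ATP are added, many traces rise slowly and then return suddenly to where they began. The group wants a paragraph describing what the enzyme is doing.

Those returns could be failed attempts, with the dye itself hindering entry into the core. I'll run this exact construct beside matched unlabelled nucleosomes in a native-gel sliding assay and compare product intensity divided by total nucleosome intensity. If the label lowers that fraction, I can't claim natural reversal.

I also need enzyme-only and non-hydrolysable analogue traces, because binding can yield roughly half the rise and equally frequent resets. Only the excess with ATP counts as hydrolysis-driven. Findings on obstruction are sparse and differ among labs, so I'll check our system before writing.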